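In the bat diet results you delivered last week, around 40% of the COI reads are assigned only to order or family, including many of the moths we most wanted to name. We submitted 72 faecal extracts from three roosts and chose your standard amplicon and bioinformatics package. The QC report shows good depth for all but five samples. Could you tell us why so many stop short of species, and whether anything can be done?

The likeliest reason is gaps in the reference database, since a moth without a close, named barcode can only be placed in a broader group. Related moths can also share the same short COI fragment, and a mislabelled reference can create conflicting matches that push an assignment back to family. Depth is good for 67 samples, so more sequencing would not improve the names.

We can often recover more from the existing data. The first step is for us to search the unresolved sequences against current BOLD and GenBank records, starting with the most abundant, as a few prey species may account for much of that 40%. Best matches below about 97 to 98% suggest missing references, once pseudogenes and chimeras are excluded. Several species tied near 100% suggest shared barcodes or labelling errors, which a regional checklist and manual review often resolve. A single strong match may mean our standard database or settings missed it, but even a perfect match can carry the wrong name. Before accepting it, we would check that the fragment groups with independently identified specimens of that species and that its local relatives have references too.

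Please send us the roost locations, sampling dates, priority moths and any local trapping records, so we can check their coverage and agree the scope of a reanalysis. Missing species can be barcoded from a leg of an identified specimen. Those sharing a sequence may need a second marker on the remaining extracts, although some will only ever resolve to genus or a species pair.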